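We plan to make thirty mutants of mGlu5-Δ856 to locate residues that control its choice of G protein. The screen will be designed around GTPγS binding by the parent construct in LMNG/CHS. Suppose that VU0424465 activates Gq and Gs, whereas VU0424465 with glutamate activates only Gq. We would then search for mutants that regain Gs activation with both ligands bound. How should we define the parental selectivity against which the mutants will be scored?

Measure the parental baseline in 12% DMPC:CHAPSO bicelles (2.8:1) before making any mutants. The reason follows from what each reading contains.

Write a background-corrected response as S(G, L, E), for G protein G, ligand condition L and environment E. Selectivity is then

R(L, E) = S(Gs, L, E) / S(Gq, L, E),

and the change caused by adding glutamate is

B(E) = R(pair, E) / R(VU0424465, E).

Your readings would put B near zero in detergent. Treating that zero as a property of the ligands assumes that E makes no difference. For this receptor it does, because the pair activates Gs in bicelles. Your screen could therefore select mutations that merely change behavior in detergent.

Divide one parental preparation between the two environments. Measure both G proteins with vehicle, each ligand at 10 µM and the pair, including receptor-free bicelle blanks. Restored Gs activity excludes a complete block, while B reliably below one in bicelles would still support a shift toward Gq. Build the screen in bicelles, and order the mutants only if that shift is there to map.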